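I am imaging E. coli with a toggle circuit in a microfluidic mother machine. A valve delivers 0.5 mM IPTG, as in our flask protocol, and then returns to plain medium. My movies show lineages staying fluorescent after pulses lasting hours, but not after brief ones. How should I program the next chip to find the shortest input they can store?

The time a toggle needs to commit depends on inducer concentration, and a dose adequate for continuous induction in flasks can be far too weak for brief pulses. Finer valve timing alone could leave your minimum severalfold too long. Give separate, previously uninduced populations 0.5, 1.25, 2.5 and 5 mM for 15, 30 and 60 minutes, plus your proven duration. Flush thoroughly and count lineages still on several divisions later. Increase the dose until it stops helping or slows growth, then refine the timing and quote it with its concentration.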